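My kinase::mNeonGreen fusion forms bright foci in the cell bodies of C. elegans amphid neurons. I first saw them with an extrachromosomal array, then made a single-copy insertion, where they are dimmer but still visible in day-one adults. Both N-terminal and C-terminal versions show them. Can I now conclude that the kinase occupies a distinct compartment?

In worm neuronal cell bodies, mNeonGreen can form largely immobile foci by itself, even at single copy and despite being monomeric in vitro. Every construct you tried shares that possible cause. Image unfused mNeonGreen with the same promoter, expression level, neurons and age. Also rebuild the single-copy fusion with mEYFP (A206K), which stays diffuse on its own, and compare at similar expression. Evidence for this artefact is limited, so let these controls decide. Claim a compartment only if the foci persist with mEYFP, are absent from the matching tag-only control and agree with a marker or antibody.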